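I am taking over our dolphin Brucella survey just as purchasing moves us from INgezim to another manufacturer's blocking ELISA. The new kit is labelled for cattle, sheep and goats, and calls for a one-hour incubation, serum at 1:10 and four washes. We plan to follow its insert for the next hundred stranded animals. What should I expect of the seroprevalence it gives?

None of the species on that label is the one I'm testing, and the readout is how much binding the sample prevents. With that sort of measurement, everything that gets in the way is booked as antibody. The maker will have picked a sample strength at which the intended animals contribute little stray inhibition, but that promises nothing about mine.

If dolphin serum impedes the new kit's antibody at 1:10, my estimate will be too high, and I might announce a rise in exposure that came from changing suppliers. INgezim has this weakness, probably because concentrated serum cross-reacts or blocks nonspecifically. At its 40% cut-off it calls close to a quarter of clean dolphins positive at 1:5, and about one in fifteen at 1:10. Its provisional dolphin dilution is 1:20, which keeps the infected animals that 1:40 starts to lose.

So I suspect an overestimate, but I can't give its size or assume that 1:20 transfers. Before the survey I'll request culture-confirmed sera and several dozen negatives from dolphins in human care, with no wild contact, no suspicious illness and negative past tests. Both panels will go on in duplicate at 1:5, 1:10, 1:20 and 1:40. I'll plot inhibition, keep only the dilutions with no false positives, and choose the one that catches the most confirmed animals, checking it on independent sera if any are available.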